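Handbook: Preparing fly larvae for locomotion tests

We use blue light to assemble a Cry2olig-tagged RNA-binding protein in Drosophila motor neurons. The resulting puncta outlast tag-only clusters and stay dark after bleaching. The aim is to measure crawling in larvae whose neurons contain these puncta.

1. Count puncta after 0, 1, 6, 12, 16 and 24 dark hours, because immobile inclusions can still disperse. In worms, TDP-43::Cry2olig can be immobile at six hours, dissolve around twelve and become mainly nuclear again. Findings elsewhere vary, so check flies directly.
2. Take different larvae each time, since imaging can reactivate the tag.
3. Subtract age-matched unlit counts and divide by the corrected starting count to obtain the fraction remaining.
4. Test crawling while that fraction is close to one, confirming puncta in siblings. Later tests may measure recovery.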